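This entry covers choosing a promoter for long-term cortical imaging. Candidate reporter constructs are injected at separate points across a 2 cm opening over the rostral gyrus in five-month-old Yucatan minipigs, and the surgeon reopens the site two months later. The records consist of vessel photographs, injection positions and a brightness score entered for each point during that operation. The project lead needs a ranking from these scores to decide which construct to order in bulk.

1. Check where each blank site lies before ranking. Skull remodeling in growing pigs buries lateral cortex while medial cortex stays visible, so raw scores can penalize good promoters.

2. Trace that site's vessels to the rim, extend the opening laterally, resecure any protective disk and image again, because the label may be intact underneath.

3. Enter sites that remain covered as unobserved, since zeros would distort the ranking.

4. Retest those constructs in the medial half, spaced front to back and avoiding the sagittal sinus. Log rim distances at both surgeries, because the necessary offset is unmeasured.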